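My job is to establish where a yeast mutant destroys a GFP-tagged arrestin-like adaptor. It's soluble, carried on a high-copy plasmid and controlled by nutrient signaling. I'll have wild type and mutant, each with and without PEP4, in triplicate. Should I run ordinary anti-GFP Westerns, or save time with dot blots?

Everything hangs on one knockout meaning one thing. Yet knocking out a shared component takes its other duties along, and the total effect gets pinned on my favorite. I remember that adding a sugar to block one antibody site on a viral protein also blocks its neighbor, inflating the first site's share.

My "neighbor" is possibly the nutrient signal that destabilizes the adaptor. A darker dot could have me wrongly declaring it a vacuolar substrate.

Westerns, then, because pep4Δ can nearly normalize abundance without apparent vacuolar delivery. I'll look for 27 kDa free GFP in the protease-competent mutant, and for a mobility change on rescue, using phosphatase-treated extracts as references. I'll also image with CMAC, and claim the vacuole only if rescued protein gathers there and GFP release needs Pep4.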